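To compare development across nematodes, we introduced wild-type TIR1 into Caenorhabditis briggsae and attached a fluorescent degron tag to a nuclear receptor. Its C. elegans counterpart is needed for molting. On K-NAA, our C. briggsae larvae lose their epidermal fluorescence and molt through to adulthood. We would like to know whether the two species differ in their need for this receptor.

Start from what produces an adult on a treated plate. Either the receptor is unnecessary, or treatment left enough of it where and when it was needed. Dark epidermis cannot separate these explanations, because it says nothing about other cells or amounts below detection.

Next, the outcome depends on the compound. In C. elegans, IAA and K-NAA can both erase a signal while only one causes arrest, and neither is always stronger. An apparent species difference could therefore reflect the auxin chosen.

It follows that you must vary the auxin within each species. Expose each tagged strain separately to 4 mM IAA and 4 mM K-NAA, with matched ethanol and plain medium as their respective controls. Track at least 100 synchronized larvae per condition for four days, imaging several tissues. This guidance rests on a few C. elegans proteins, so first confirm that TIR1-only C. briggsae tolerates all four media.

Reproducible arrest under either compound, with healthy controls, means C. briggsae needs the receptor too. Normal growth and verified depletion under both justify making a null allele before claiming divergence.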